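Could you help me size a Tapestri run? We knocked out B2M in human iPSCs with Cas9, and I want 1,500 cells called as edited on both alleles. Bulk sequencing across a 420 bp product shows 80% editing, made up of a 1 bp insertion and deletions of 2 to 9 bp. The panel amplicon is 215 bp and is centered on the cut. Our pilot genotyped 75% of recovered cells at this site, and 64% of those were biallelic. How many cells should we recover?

You can use your pilot figures as they stand. Droplet sequencing can under-report editing when deletions longer than about 40 bp shrink an already short amplicon, particularly to below roughly 170 bp. Your largest deletion is 9 bp and leaves a 206 bp product, so that concern does not apply. Expect an allele editing rate near the bulk value of 80%.

Divide your goal by the biallelic fraction and the genotyping rate: 1,500 / (0.64 × 0.75) = 3,125 recovered cells. Add your usual margin for variable recovery and go ahead.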